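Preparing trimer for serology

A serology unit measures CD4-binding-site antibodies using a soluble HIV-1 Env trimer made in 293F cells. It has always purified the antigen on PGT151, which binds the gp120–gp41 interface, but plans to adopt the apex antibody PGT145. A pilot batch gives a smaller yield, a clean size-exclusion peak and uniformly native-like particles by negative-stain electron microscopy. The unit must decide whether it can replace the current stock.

Most people would check the apex and interface and assume that everything else carries over. However, a column selects whole molecules, distant glycans included, so native-looking batches can differ anywhere. PGT145 selection may lower CD4-site and V3-glycan binding, although that direction rests on one genotype.

Divide one harvest among PGT145, PGT151 and the less selective 2G12, then apply identical size exclusion. Measure every major epitope cluster by surface plasmon resonance at matched trimer capture, treating no epitope as a constant for normalization. Switch only if CD4-site binding is preserved.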